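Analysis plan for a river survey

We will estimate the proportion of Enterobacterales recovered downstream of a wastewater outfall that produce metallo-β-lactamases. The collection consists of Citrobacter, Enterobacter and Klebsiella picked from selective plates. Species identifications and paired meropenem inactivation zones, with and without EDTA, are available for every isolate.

Isolates positive in both tests will count as provisional. Heavy inocula can let weak chromosomal serine enzymes destroy meropenem, while EDTA may suppress growth, inflating our estimate by an unknown amount.

Each will undergo carbapenem MIC testing and carbapenemase PCR. Resistance plus a metallo-β-lactamase gene will confirm production. All others will be retested with imipenem and imipenem-relebactam disks against serine and metallo-enzyme controls, with zone recovery supporting a serine enzyme. Unresolved isolates will be sequenced. Low MICs, negative PCR and ceftazidime-avibactam susceptibility will not justify exclusion, because true producers can show all three.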